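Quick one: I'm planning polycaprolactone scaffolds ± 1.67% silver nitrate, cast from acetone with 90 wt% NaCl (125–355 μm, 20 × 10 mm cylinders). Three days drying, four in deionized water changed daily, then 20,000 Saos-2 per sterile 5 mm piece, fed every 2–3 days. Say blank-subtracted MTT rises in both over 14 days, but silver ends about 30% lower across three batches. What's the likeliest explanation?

My first question is whether any silver survives four days of washing, since silver nitrate is very soluble. But it is cast with a huge excess of NaCl, so accessible silver should become poorly soluble silver chloride, perhaps alongside some metallic silver. If 1.67% is relative to polymer, I estimate roughly a few milligrams of silver per cylinder. The initial brine will remove some as chloride complexes, but the dilute washes dissolve only around a milligram per litre. With ordinary bath volumes, plenty should remain. Chloride and proteins in the medium can then mobilise it, and micromolar levels can inhibit cells sitting on the source.

Next I wonder whether the blank really cancels. Silver can darken a scaffold or contribute to cell-free MTT signal, which a medium-only blank would miss. That would generally raise the silver reading, though, so it would hide a deficit. Cell-free scaffolds of each composition are the right blanks.

Could the scaffolds also differ in how many cells they retain or how much formazan they release? Both have the same polymer and the same salt fraction and size range, which largely set the pore structure. I doubt that so little additive would change either enough to produce a 30% gap in three batches.

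So I think the likeliest explanation is modest cytotoxicity or growth inhibition from retained silver, probably released mostly from silver chloride. Saos-2 cells grow on both scaffolds, but the silver ones end up with fewer viable cells, somewhat less metabolic activity per cell, or both. Similar early readings followed by divergence would suggest slower growth, while a constant proportional gap would suggest early cell loss. A day-14 DNA assay would separate cell number from metabolism.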